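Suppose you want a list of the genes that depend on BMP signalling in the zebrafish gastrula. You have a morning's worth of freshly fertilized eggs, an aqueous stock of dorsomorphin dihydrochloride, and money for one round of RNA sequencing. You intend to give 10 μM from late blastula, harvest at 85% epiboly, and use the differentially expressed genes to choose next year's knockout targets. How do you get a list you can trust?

Most people would drop the eggs straight into the drug. But this treatment reportedly dorsalizes far more weakly when chorions are left on, so real BMP targets could look unchanged and never reach your list. Take the chorions off first. At about three hours, give both treated and control groups 0.5 mg/mL pronase until the first chorions collapse, wash three times, and dose at sphere stage on agarose. The evidence is one laboratory's unquantified observation, so raise some treated siblings, with and without chorions, and confirm moderate dorsalization in the dechorionated ones before paying for sequencing.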